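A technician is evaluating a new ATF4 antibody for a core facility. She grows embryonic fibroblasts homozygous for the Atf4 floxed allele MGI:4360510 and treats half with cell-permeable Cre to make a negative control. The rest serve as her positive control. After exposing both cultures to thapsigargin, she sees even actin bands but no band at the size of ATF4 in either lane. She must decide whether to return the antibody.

Rejecting the antibody now could mean discarding a good reagent that had nothing to detect.

Question 1: Why might the positive control be empty?

Answer: The loxP cassette in this allele disrupts the first splice donor, and homozygotes have been found to lack ATF4 even without Cre. Support comes from just one colony and tissue, so deficiency in her fibroblasts is likely but needs checking.

Question 2: How can she tell a bad antibody from a bad control?

Answer: Above all, she should run thapsigargin-treated cells from wild-type littermates beside her Cre-free homozygous cells. Xbp1 splicing will confirm the stress independently. She should subtract background, adjust for loading and divide the homozygote signal by the wild-type signal. Sequencing the insertion junctions will show whether the donor is damaged.

Question 3: What would each outcome mean?

Answer: A clear wild-type band with a ratio near zero supports a working antibody and a null allele. Blank wild-type lanes leave the allele untested, so she should troubleshoot the blot with an established antibody.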